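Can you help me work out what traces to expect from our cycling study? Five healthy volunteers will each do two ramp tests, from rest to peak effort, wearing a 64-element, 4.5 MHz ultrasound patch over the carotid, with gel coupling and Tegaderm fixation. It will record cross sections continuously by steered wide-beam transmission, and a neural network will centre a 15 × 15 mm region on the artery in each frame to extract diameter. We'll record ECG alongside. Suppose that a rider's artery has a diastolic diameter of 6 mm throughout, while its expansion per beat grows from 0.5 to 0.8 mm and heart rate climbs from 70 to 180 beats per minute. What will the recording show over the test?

You should see a pulsatile diameter trace with a steady floor at 6 mm and peaks that climb from 6.5 to 6.8 mm. The beats will crowd together from about 0.86 to 0.33 seconds apart, each upstroke following its ECG R wave by roughly a tenth of a second.

Those numbers mean that distension rises from about 8% to 13%. Diastole shortens most, so the resting shape, with its sharp rise, dicrotic notch and long decline, will become a closely packed series of taller pulses with little tail.

The thing to consider during hard cycling is movement of the artery beneath the patch. A 6.8 mm vessel has about 4 mm to spare on each side of your region, which is recentred in every frame. Diameter is also the distance between two walls, so a shift that moves both together cancels. Expect somewhat more noise near peak effort, and perhaps brief glitches on swallowing or head turns, but the growing amplitude should remain clear and the pulse rate should match the ECG throughout.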